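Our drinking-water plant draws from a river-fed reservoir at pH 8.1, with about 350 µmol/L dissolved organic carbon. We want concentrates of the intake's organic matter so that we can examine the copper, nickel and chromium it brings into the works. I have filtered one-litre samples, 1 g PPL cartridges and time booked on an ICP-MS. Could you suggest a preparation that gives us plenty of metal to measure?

The decisive step is to adjust each filtrate to a measured pH of 2 with trace-metal-grade HCl. Untreated intake water contains mostly charged ligands, which PPL holds poorly. Protonating them improves carbon capture about fourfold, more than repaying the metal that acid releases. Plan on approximately twice the copper and nickel, and tens of times the chromium. For copper and nickel, this benefit would vanish in mid-estuarine water.

Condition each cartridge with methanol followed by 0.01 M HCl, and load slowly. Rinse with two cartridge volumes of that acid, dry under nitrogen and elute with at least 5 mL methanol. Weigh the eluate, evaporate a known portion completely, and take it up in 1 M nitric acid containing rhodium as internal standard. Sonicate for 10–15 minutes before measurement.

These expectations rest on few waters, so check your intake in replicate at both pH values. Include blanks, particularly for chromium. Report metal extractable by PPL at pH 2, because acid may alter the associations present in the reservoir.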